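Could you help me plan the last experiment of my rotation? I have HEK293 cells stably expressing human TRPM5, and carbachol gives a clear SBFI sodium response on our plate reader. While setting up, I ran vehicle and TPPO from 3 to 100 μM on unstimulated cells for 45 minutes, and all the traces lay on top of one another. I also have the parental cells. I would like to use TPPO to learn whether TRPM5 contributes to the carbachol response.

The standard approach is to add the blocker and look for a smaller signal, and its weakness is that a blocker can change the signal unaided. In HGT-1 gastric cells, for example, 500 μM TPPO mimics caffeine's SBFI rise and roughly doubles it in combination, which makes knockdown the better test there. Your unstimulated traces already show that TPPO has no such effect in your cells over your range. Go ahead with the blocker experiment.

First, plate the TRPM5 cells at your usual density, and load and wash them exactly as you did during setup.

Second, lay out vehicle, carbachol, TPPO and TPPO with carbachol, using 3, 10, 30 and 100 μM blocker. Match the solvent everywhere and choose a carbachol concentration that gives a clear but submaximal response. Use six wells for each condition.

Third, preincubate with TPPO for ten minutes, add carbachol, and record with excitation at 340 and 380 nm and emission at 500 nm. Fix the comparison time beforehand from your existing carbachol traces, staying within the 45 minutes of exposure you have covered.

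Fourth, calculate inhibition at each dose from the ratios as 1 − [R(combination) − R(TPPO)]/[R(carbachol) − R(vehicle)]. Repeat on at least four separate days, treating each day as one replicate, and plot inhibition against concentration.

Fifth, include the parental cells to see how much of the response occurs without the added channel. Add a few wells in sodium-free buffer as well, where a rise caused by sodium entry should vanish.

If TPPO reduces the response reproducibly and more strongly at higher doses, report that as evidence that TRPM5 contributes. Some signal may remain, since carbachol can also bring sodium in by other routes.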